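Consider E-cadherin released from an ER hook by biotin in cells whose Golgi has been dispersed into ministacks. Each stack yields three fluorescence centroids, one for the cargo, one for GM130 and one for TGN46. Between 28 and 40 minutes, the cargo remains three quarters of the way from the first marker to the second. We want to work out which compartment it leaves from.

Ordinarily one assigns cargo to the compartment at its centroid, but that assumes a single pool. Fluorescence adds, so fractions fᵢ at positions xᵢ give Σfᵢxᵢ. If ER export keeps a quarter at GM130 while the rest reaches the trans-Golgi network (TGN), we obtain 0.25 × 0 + 0.75 × 1 = 0.75, even with empty trans cisternae.

Therefore, drain the cis term by chasing to about 60 minutes, measure the plateau fractions by immuno-electron microscopy, and test whether a soluble furin-site reporter emerges cleaved, supporting TGN transit. Laboratories report mixed findings, so require agreement among these checks in your cells.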